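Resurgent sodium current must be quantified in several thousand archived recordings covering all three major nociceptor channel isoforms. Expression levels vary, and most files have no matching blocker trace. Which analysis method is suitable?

Use automated kinetic fitting, which needs no blocker trace. After baseline and leak correction, fit each repolarization as a decaying tail plus a plateau, with and without a rising and falling resurgent component. For Nav1.9, let the plateau grow over tens of milliseconds. It is probably window current, so neither count it as resurgent nor subtract its final level from the early peak.

- Accept the resurgent component only if it clearly improves the fit, exceeds three times the baseline noise and rises more slowly than the filter allows.
- Divide its amplitude by the cell's peak transient current to correct for expression, and compare only matching protocols.
- Set kinetic bounds separately for Nav1.7, Nav1.8 and Nav1.9. At room temperature, expect peaks near 2 ms for Nav1.9 but up to tens of milliseconds for Nav1.8. Avoid simple charge integration, which counts Nav1.9's tail and late current.

Validate against the files that have blocker traces and about a hundred scored blind. Where fits are unstable, report the peak in a fixed, isoform-specific window separately.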